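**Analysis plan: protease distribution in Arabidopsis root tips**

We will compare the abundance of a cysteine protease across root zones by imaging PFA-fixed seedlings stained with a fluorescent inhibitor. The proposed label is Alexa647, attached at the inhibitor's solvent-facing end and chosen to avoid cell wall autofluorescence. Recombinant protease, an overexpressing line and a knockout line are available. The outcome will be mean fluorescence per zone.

Dye selection will precede any comparison of zones, since even a solvent-facing dye can greatly alter an inhibitor's binding. We will measure the potency of the parent and its Alexa647, Alexa568 and Alexa488 conjugates in one assay. Each conjugate will then be applied identically to live and fixed overexpressing roots, with and without unlabeled inhibitor preincubation. If one stains only live material, we will first try another dye. Autofluorescence will decide only among conjugates giving blockable signal in fixed roots. We will quantify zones with the selected probe, using knockout roots as the negative control.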